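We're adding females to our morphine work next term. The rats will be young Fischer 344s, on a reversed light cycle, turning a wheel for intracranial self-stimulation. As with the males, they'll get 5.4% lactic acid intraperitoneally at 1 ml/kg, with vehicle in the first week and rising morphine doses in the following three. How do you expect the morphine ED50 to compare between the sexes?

A potency estimate belongs to the drug and to whatever it is opposing, and you're holding that opponent constant only on paper. If one group feels the same stimulus more strongly, it will tend to need more treatment, even with identical pharmacology. I'd therefore suspect a higher ED50 in your females, or none you can fit, which you might wrongly attribute to opioid sensitivity.

I pick the females because, in this strain, about 1.8% can depress their maximal rate as far as 5.4% depresses that of males, with no hint of it at baseline. Your first week could also spoil the other three. After one 5.4% injection, females can almost stop responding and still fall short of baseline a fortnight later. That last observation is thinly supported, the mechanism is unknown, and the sex difference isn't consistent across labs.

Check it with a small ascending series in each sex, trying 0.9% and then 1.8% in females and sparing them 5.4%. Settle on equivalent, partial reductions in maximal rate, and quote each ED50 with its acid strength. Advance to the next morphine dose only once a rat's original performance is back.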